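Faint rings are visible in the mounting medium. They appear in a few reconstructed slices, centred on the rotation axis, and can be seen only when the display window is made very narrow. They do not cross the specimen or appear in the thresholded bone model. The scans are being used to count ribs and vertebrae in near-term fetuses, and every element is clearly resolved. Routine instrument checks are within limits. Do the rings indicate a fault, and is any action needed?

The rings do not indicate a fault, and no action is needed for these scans. Faint rings centred on the rotation axis are normal in micro-CT. They arise because detector pixels differ slightly in sensitivity, and each small residual difference traces a circle during reconstruction. A very narrow display window makes them visible in uniform material such as mounting medium.

They cannot affect the rib and vertebral counts here, because they lie outside the specimen, are absent from the bone model and leave every element clearly resolved. Continue counting with the usual bone window and threshold. There is no reason to rescan, repeat the reconstruction or arrange a service.

The matter is only worth revisiting if rings in future scans become visible at normal window settings, obscure anatomy or enter the thresholded model. In that case, take these steps in order:

1. Reconstruct with mild ring reduction, which often rescues an existing scan.
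2. Acquire fresh flat-field and dark-field references after the source has warmed up.
3. Contact the service engineer if strong rings persist, since the defective pixel map may need updating.

Saving one of the current slices with its window settings provides a handy baseline for that comparison.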